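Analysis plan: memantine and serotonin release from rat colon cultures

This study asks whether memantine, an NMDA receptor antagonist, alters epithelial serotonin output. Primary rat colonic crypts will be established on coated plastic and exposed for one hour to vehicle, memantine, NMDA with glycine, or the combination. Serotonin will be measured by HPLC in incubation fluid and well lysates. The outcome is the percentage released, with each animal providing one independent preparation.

All washes will contain 1.2 mM Mg²⁺, as will incubations unless a pilot supports less. Omitting it would unblock the receptors, but adherent crypts can then detach rapidly even in calcium, mimicking increased release by depleting the lysate.

Because this risk is unquantified and no safe concentration is established, spare wells will undergo complete handling at 1.2, 0.6, 0.3 and 0.1 mM. We will select the lowest level matching 1.2 mM for crypt retention in fixed fields, LDH leakage, basal output and forskolin/IBMX responsiveness. If no reduction qualifies, we will evaluate modest KCl depolarization with matched controls. Glycine will be piloted at 10 and 300 µM.

Every experiment will include attachment counts before and after treatment, and supernatants will be cleared by centrifugation. Release will be computed from serotonin amounts as 100 × supernatant / (supernatant + lysate) and compared within animals using two-sided tests. Increases accompanied by crypt loss or reduced total serotonin will be flagged as unreliable. Given residual Mg²⁺ block, a null finding will not be taken to exclude functional receptors.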